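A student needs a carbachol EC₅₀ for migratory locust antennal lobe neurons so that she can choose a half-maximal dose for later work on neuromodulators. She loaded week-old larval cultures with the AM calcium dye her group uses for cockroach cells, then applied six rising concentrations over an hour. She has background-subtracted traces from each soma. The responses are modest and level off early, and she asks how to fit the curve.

The telling detail is that a cockroach loading protocol was used on cultured locust neurons, which rapidly sequester and expel several common AM dyes.

Let C be resting cytosolic fluorescence and S the fluorescence of trapped dye. A stimulus raises the cytosolic part by a fraction r, so F = C(1 + r) + S. The measured amplitude is therefore rC/F₀, where F₀ is the initial baseline. Sequestration and extrusion both shrink C. Because her highest doses came last, they would lose the most, creating an early plateau and a falsely low EC₅₀. Correcting drift gives rC/(C + S), which still underestimates r.

The remedy is to keep C large and steady. She should load new dishes with 8 µM Cal-520 AM in L15 with 10 mM HEPES, pH 7.3, for 90 minutes at 30 °C. Loss rates are not established, so she should test her old dye alongside. Applying 5 µM calcimycin, early in some dishes and late in others, raises calcium independently of receptors. Weaker late responses call for shorter sessions or different loading. She should fit the curve once both are strong and similar.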